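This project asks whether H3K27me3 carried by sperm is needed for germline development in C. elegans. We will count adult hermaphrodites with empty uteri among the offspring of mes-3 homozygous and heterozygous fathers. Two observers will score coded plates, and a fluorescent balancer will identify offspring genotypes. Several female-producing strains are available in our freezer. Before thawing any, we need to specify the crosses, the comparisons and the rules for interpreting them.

Eligible crosses. The primary analysis will include only broods from mes-3(bn35)/hT2-GFP; fem-2(b245ts) mothers. Both mutations reportedly contribute to sensitization, so choosing females for convenience could hide the effect. Mothers will be GFP-positive daughters of L4s shifted to 24 °C, verified to produce no self-progeny. Fathers will be GFP-negative and GFP-positive brothers from the same stock. Their growth, the matings and all offspring development will take place at 15 °C.

Comparison. In each of at least three independent experiments, we will divide sterile hermaphrodites by hermaphrodites scored, then subtract the marked-sperm fraction from the unmarked-sperm fraction. Homozygous and heterozygous offspring will be analyzed separately. We expect unmarked sperm to leave most of both classes sterile, since a working zygotic allele protects only modestly.

Interpretation. Fertile broods from any other mother will count as inconclusive until this cross succeeds beside them. Because the background requirement lacks comparative data, follow-up crosses will change either the feminizing mutation or the rearing temperature, with maternal temperature history fixed. Every conclusion will name the maternal genotype and temperatures and will be restricted to them.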